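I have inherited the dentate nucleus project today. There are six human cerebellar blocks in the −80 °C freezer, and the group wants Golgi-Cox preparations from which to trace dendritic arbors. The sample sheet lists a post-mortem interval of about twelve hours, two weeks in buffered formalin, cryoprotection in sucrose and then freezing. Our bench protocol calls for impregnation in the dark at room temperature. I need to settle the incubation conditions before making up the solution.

Frozen human brain makes me pause over temperature. When tissue has been frozen without fixation, its enzymes resume work on thawing, and a warm jar lets it digest itself, probably before the stain reaches the interior. Many neurons and spines are lost that way. For that material I would use about 30 days in an ice-water bath and put up with shorter visible dendrites.

These blocks, though, spent two weeks in formalin before they were frozen. Fixation has already halted self-digestion, and thawing will not restart it. Cold has no established benefit for fixed tissue, and it would slow the filling of the distal branches I am meant to trace.

So I will follow the bench protocol at room temperature, in darkness, with the normal solution changes. I will run one spare piece first and inspect its somata, spines and branch tips, since formalin-fixed material can impregnate unevenly. If it disappoints, I will look at fixation history and impregnation time. Otherwise, all six blocks get the same treatment.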